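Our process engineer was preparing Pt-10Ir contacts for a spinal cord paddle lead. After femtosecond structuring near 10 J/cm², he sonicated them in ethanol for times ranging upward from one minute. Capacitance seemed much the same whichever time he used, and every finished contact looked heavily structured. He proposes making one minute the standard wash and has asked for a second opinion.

A flat response after the first minute says nothing about what happened during it. That is long enough to knock microstructures as large as 5–10 µm off the pillars, reducing both capacitance and stored charge. Plenty of relief survives, which makes the finished contacts look undamaged.

The loose nanoparticles still have to go, because they detach during cycling. He should use a CO₂-snow jet, which leaves a comparably stable surface and generally costs less performance, although it too can take pieces up to 2–4 µm.

He should clamp new contacts and point the nozzle at the laser spot, about 30° to the stage. Micrographs of the same sites before and after spraying will show the lightest treatment that removes the particles. At this fluence he should also try spraying during lasing on separate contacts, measuring the energy that gets through the jet. Finally, he should cycle at least three contacts per condition 45 times in buffered saline, alongside unwashed controls, and rank those whose surfaces hold steady by charge storage and capacitance.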